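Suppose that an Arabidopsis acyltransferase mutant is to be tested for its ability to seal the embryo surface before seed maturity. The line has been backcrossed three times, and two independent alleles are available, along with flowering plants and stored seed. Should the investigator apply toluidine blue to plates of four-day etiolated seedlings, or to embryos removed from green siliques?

An unrelated mutation is the obvious worry, but backcrossing and a second allele cover that. The choice turns on how much happens between making the seal and testing it. Anything examined after further growth reports both how it was made and how it has fared since. The plate method adds germination and rapid elongation, which may strain a weak cuticle. Seedlings can therefore leak when the embryos did not, and the enzyme would be assigned a role at the wrong stage.

The investigator should choose embryos, taking them when fully expanded but not yet dry. Younger ones are unsuitable because, although the cuticle looks continuous by heart stage, wild-type permeability only starts to fall around mid torpedo. Harvest siliques of equal age, and verify that mutant and wild type have developed equally far. Discard injured embryos and put the rest in baskets. Immerse them for one minute in 0.05% toluidine blue with 0.4% Tween 20, rinse five times, and compare the fraction stained, provided that wild type remains largely clear.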